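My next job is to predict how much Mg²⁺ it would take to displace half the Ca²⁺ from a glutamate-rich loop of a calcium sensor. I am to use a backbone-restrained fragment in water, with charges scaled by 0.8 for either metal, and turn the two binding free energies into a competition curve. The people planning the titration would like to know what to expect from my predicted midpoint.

Each simulated affinity carries its own force-field error, and unequal errors survive subtraction. With acetate in water, 0.8 can underbind Ca²⁺ alone, falsely favoring Mg²⁺ by about 3 kJ/mol. If my loop behaves similarly, my midpoint could be roughly threefold too low. I'll first compare both ions' acetate affinities with experiment under my own settings and adjust whichever misses, trying 0.85 for the calcium system if it underbinds. That isn't proven to improve protein predictions, so if I adjust anything, I'll hand over both midpoints beside the acetate baseline.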